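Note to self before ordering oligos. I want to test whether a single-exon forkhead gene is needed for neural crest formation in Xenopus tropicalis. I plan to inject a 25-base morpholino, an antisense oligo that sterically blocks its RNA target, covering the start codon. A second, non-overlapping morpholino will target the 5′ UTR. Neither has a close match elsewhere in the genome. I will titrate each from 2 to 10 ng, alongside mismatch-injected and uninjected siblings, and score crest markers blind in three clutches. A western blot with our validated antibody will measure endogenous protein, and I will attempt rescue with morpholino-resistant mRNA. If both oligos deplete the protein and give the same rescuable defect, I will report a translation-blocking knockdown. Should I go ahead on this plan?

Start with whether your doses can do the job. At roughly 8,500 daltons, 2 to 10 ng of morpholino is about 0.2 to 1.2 pmol. In an embryo of around 0.2 µl, that gives low micromolar concentrations, whereas even ten million target transcripts amount to less than 0.0001 pmol. Morpholinos are stable, and the embryo barely grows in the day or less needed to specify crest. Neither dilution nor a compensatory rise in transcription is likely to exhaust the supply.

Protein already present could outlast the block, particularly if there is a maternal pool. That would make a normal phenotype hard to interpret, but your western measures endogenous protein, and your claim is conditional on seeing it fall. The single exon is no obstacle either. It rules out splice blocking, but both your oligos interfere with translation initiation, which needs no intron.

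The large excess of oligo makes unintended effects the more serious possibility. Partial matches can bind at these concentrations, and I know as background that morpholinos can provoke stress responses and stray splicing changes in frogs. A mismatch oligo alone would not exclude these. However, two unrelated sequences are unlikely to share an accidental target, and toxicity common to the chemistry should not be reversed by restoring one forkhead protein. Blind scoring across three clutches also makes observer bias or a poor batch of eggs an unlikely explanation.

Could the rescue itself mislead? Some forkhead factors alter crest markers when overexpressed, so injected mRNA might overshoot or mask an unrelated injury. For that to give you a false positive, though, both oligos would have to deplete the intended protein while producing the same defect by another route, which that protein then happened to correct. This is possible but much less plausible than a real requirement. A failed rescue would simply leave your reporting criterion unmet.

I am fairly confident that the design supports the claim you intend to make. Order the oligos and go ahead as planned.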